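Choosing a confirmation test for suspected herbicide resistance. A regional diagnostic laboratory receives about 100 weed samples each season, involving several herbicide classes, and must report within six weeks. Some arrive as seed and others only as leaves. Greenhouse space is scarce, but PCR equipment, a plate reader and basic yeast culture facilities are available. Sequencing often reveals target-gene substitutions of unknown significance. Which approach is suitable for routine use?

The most suitable routine test is a seedling assay on herbicide-containing agar, supported by targeted sequencing and a few pot tests. It needs only lighted shelves, usually takes one to three weeks after germination and can detect resistance whether or not the target gene is responsible.

For seed, begin breaking dormancy on arrival, since this is the main threat to the deadline. Test about 40 to 50 pregerminated seedlings per herbicide at one or two discriminating doses, alongside untreated, known susceptible and, where available, resistant controls. Establish doses beforehand for each species and herbicide, starting with the lowest that reliably suppresses the susceptible standard. Agar tests are well established for ACCase and ALS inhibitors and glyphosate in several weeds. Reserve greenhouse space for borderline results and unvalidated combinations, spraying at the label rate and scoring after three to four weeks.

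For leaves, use PCR and Sanger sequencing of the relevant target regions, adding EPSPS copy number by qPCR where appropriate. A substitution already shown to confer resistance supports a positive report. An unfamiliar substitution, or none, should be reported as inconclusive, because sequencing the target misses mechanisms such as enhanced metabolism. Fresh leaves also allow a leaf-disc shikimate assay for glyphosate on the plate reader. Otherwise, request seed or live plants. Grass tillers can be trimmed, regrown and sprayed in roughly four weeks.

Yeast is best kept for off-season study of recurring unknown substitutions. Each target needs its own validated strain, some herbicides enter yeast poorly, and photosystem II inhibitors and auxins have no equivalent growth test. It can show that a substitution reduces target sensitivity, but not that a field population survives treatment.

The cheapest improvement is a submission form requesting spray history and mature seed or live survivors, which turns many inconclusive leaf cases into testable ones.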